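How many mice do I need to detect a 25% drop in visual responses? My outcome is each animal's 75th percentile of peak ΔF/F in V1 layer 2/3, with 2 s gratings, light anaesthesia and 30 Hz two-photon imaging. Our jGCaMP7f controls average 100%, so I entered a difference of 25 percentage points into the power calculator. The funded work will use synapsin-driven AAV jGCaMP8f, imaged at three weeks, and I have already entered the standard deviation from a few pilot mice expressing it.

**Best answer:** Each peak in your data comes from a spike train, filtered by the indicator and sampled every 33 ms. With jGCaMP8f, brief maxima slip between frames, and fast decay probably reduces summation. Its grating peaks are therefore only about 0.4 times those of jGCaMP7f, despite its larger single-spike response.

Your expected control score is thus near 40%, and a 25% drop is about 10 percentage points. For a two-sided 5% test with 80% power, use:

mice per group ≈ 16 × (SD / difference)²

Pairing your jGCaMP8f standard deviation with a 25-point difference underestimates this number about sixfold. Enter 10 points in your calculator, which should also correct for small samples.

The 0.4 factor has a thin evidence base, so compare the predicted 40% with your pilot mean and add healthy controls to firm up both mean and spread. Keep neuropil correction, baseline, trial count and cell selection consistent, and avoid a fixed ΔF/F inclusion floor. If you change the stimulus or frame rate, measure the control values again before fixing group sizes.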